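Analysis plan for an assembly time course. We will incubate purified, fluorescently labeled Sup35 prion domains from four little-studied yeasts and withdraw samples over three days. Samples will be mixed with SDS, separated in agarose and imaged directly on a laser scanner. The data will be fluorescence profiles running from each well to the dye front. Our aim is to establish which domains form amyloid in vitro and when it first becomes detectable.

Analyze an unheated and a boiled portion at every time point, and accept a polymer smear in either as evidence of amyloid. Defining amyloid as the signal lost on boiling would miss polymers that withstand heat. It would even give a negative amount for those that migrate only after heating.

Each sample will be brought to 1% SDS and divided for 7 minutes at room temperature or in boiling water. Both portions will share a gel with freshly dissolved monomer and known heat-sensitive fibrils. A run is valid only if those control fibrils dissolve on boiling.

We will classify a smear that disappears with heat as conventional, and one that remains or newly appears as heat-resistant. Onset will be the earliest time at which either lane shows a smear above the monomer control's background. Monomer alone in both means none was detected under these conditions. Pairs without migrating protein will be investigated before scoring.

Heat-dependent entry rests on qualitative evidence from a single ortholog, so we will record it separately for each domain. Positives will also be tested with thioflavin T, since SDS resistance does not establish structure.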